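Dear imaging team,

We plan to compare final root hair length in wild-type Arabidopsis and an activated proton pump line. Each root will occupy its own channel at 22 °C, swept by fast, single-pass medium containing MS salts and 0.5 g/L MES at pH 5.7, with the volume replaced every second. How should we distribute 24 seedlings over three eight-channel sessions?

Dear colleagues,

Before dividing them up, I considered whether your two lines would really experience the same medium, since one exports more acid. A product can take over an experiment when it is allowed to collect around its source. On still agar with your buffer concentration, activated roots lower the pH enough to cut their own hair growth short, which would call for a second medium and twice as many groups.

In your channels, though, the liquid leaves within about a second and never returns, so the bath cannot progressively acidify. Keep your recipe and use an ordinary balanced design. Run four seedlings of each genotype per session, all the same age, and randomise their channels. Average the hairs within each seedling, and include session as a block in the analysis.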